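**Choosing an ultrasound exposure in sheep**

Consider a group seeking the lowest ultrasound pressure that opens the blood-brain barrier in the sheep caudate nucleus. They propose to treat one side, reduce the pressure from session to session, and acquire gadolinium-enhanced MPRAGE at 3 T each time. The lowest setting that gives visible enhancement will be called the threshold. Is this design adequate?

The threshold depends on the faintest openings, which are the easiest to overlook. In macaque deep gray matter at 3 T, leakage that is obscure on MPRAGE can be distinct on T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE. Whether this reflects dark flowing blood or greater sensitivity to weak leakage is unsettled. In sheep it is a risk, and one that could inflate the apparent threshold.

The group should acquire both sequences, starting SPACE at TR 700 ms and TE 6.4 ms, with a fixed interval after injection. Candidate foci need inspection in three planes and against the opposite caudate, as sluggish veins can remain bright.

Because findings vary among laboratories, two to four sessions should serve as a local test, with equal resolution, similar duration and alternating order. The criteria are target-to-mirror contrast-to-noise, blinded outlines and false foci on the untreated side. An order-dependent result calls for retesting at equal delays. The group should read the threshold from SPACE if it prevails in both orders, and otherwise from MPRAGE, with subtraction and vessel masking as needed.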